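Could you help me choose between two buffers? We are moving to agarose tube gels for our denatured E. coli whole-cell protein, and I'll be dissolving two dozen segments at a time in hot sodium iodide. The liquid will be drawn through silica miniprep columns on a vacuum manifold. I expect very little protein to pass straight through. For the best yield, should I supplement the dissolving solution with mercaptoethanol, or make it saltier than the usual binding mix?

Choose the mercaptoethanol. More salt helps when protein escapes during loading, which you don't expect. Without a reductant, this kind of extraction yields poorly even with a clean flow-through, probably because the silica doesn't release what it has caught. Adding the thiol recovers substantially more, though only part of the shortfall for small proteins.

Melt your segments in a final 5 M NaI and 1 M NaCl with 1% β-mercaptoethanol already present, rather than trusting a later addition to match it. Draw absolute ethanol through the columns, then elute with Tris-buffered 0.1% SDS.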